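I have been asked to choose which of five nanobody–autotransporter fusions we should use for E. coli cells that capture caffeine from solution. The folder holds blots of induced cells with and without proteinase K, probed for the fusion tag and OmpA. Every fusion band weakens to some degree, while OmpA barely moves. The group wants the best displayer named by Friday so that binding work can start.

If I rank by band loss, I could pick the construct that damages the envelope most. A troublesome fusion can let protease into the periplasm, destroying around half the soluble protein there while OmpA looks nearly intact. A halved band might therefore mean no display, and these blots leave exposure undetermined.

I need SurA, a soluble periplasmic protein, measured in the same samples. Each construct needs its own measurement because each may cause different damage. I will divide treated by mock signal for the fusion (F) and SurA (S), then shortlist only constructs whose F falls below S by clearly more than replicate variation.

I can estimate exposure as 1 − F/S, but that unvalidated formula assumes internal fusion and SurA are lost equally, so it cannot settle close rankings. Wherever S is low, I will repeat with weaker induction.

Before naming a winner, I want to see it stain on unpermeabilized cells, alongside displayed and periplasmic controls. Friday's answer may have to be provisional.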